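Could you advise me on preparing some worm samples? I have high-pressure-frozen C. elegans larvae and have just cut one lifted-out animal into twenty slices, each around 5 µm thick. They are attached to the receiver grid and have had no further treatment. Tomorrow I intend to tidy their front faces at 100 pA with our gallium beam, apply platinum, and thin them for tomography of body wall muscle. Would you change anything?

Yes, add a coating before you tidy. Even at 100 pA, the beam enters through naked tops and probably prints their texture onto the faces, leaving patchy platinum and curtained lamellae.

Turn the grid square to the injector and give the tops roughly 20 seconds of organometallic platinum. Polish the fronts through that layer, where 1 nA is enough. Then return to your milling angle and coat them for about a minute.

The evidence comes from plant roots, and experience elsewhere is mixed, so confirm by cryo-TEM that your first lamella has a gapless platinum edge.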